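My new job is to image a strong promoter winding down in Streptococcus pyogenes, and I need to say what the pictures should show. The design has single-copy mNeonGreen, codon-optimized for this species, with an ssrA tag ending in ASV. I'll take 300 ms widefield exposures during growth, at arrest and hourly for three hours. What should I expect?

Poor translation of a foreign gene would be the usual fear, but the codons have already been matched to the host.

I'm less comfortable with inheriting another organism's idea of moderate turnover. A shorter lifetime always means a smaller standing stock, and the size of that sacrifice needn't carry over between hosts.

For this design I should expect almost invisible cells throughout, even during growth. That is simply how ASV behaves with single-copy mNeonGreen in S. pyogenes; the decay rate doesn't predict it, and the cause is unknown. I'd have hardly any decline to follow.

I'll propose the species' full tag ending in LDD instead. Often taken for stable, it gives visible cells that lose roughly half their signal three hours after translation stops. I'll verify visibility against a promoterless strain at the same locus. Since natural arrest may alter the rate, I'll also measure decay at arrest with 100 µg/mL spectinomycin, once I've confirmed susceptibility.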